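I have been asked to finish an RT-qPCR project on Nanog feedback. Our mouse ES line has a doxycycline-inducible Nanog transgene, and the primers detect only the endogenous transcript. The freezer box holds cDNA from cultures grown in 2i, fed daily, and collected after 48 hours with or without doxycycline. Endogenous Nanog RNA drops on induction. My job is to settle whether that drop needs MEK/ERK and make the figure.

These samples can't settle it. With CHIR99021 present, ERK phosphorylation resumes around eight hours after each feed, doxycycline or not, so the cells probably spent much of each day signalling.

I need serum/LIF cultures adapted for two passages to 1 µM PD0325901 alone, which keeps ERK suppressed. I'll verify transgene induction and calculate 1 − (induced/uninduced) from normalised endogenous RNA in each medium. Losing repression only with PD0325901 alone would indicate dependence. Not every lab sees this pattern, so I'll blot phosphorylated and total ERK across both days in both media.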